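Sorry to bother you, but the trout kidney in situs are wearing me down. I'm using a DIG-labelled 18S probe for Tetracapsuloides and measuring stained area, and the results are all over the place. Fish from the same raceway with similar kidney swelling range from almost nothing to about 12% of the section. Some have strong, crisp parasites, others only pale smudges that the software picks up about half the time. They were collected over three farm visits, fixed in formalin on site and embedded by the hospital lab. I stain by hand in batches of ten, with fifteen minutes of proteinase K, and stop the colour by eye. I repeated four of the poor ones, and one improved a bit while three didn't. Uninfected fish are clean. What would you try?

My best bet is uneven fixation. If the fish spent different times in formalin before embedding, fifteen minutes of proteinase K won't suit them all. Three poor repeats out of four also point to the tissue more than the staining run.

First, sort your results by visit and ask the hospital for processing dates. Then take three good and three poor blocks and stain adjacent sections with H&E, your probe and a general eukaryotic 18S probe, which shows whether host RNA is intact and accessible.

1. If host signal is weak too, suspect fixation. Try 5, 15, 25 and 40 minutes of proteinase K at your usual concentration and temperature. Overfixed tissue should improve with longer digestion, while underfixed, ragged tissue needs less. For stubborn blocks, try 15 minutes in 10 mM citrate, pH 6, at 95°C before a short digest. If nothing restores host signal, the RNA is probably degraded, especially if the H&E shows autolysis.

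2. If host signal is strong but parasites are scarce or degenerate on H&E, the difference is probably real. Swelling is mostly host response and outlasts the parasites, so recovering fish can have big kidneys containing only pale remnants. Score intact and degenerating parasites separately.

3. If the same block varies between runs, colour development is contributing, which may explain the one that improved. Choose a fixed time and temperature using a good block, include that block in every run, and mix the visits across batches.

I'd also count parasites per square millimetre in 10 to 20 systematically chosen fields, since counts depend less on intensity than thresholded area does. For blocks you can't rescue, use immunohistochemistry against T. bryosalmonae, checking it against a few good ones.

On the next visit, fix slices under 5 mm thick for 24 hours in neutral buffered formalin, then move them to 70% ethanol yourself so the hospital's queue stops mattering. Keep a piece in RNAlater for qPCR.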